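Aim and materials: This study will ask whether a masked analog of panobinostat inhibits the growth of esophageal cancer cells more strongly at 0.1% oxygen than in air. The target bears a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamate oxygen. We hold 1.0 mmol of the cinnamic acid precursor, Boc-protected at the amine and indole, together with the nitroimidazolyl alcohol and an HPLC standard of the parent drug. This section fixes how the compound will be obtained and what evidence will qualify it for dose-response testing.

We will alkylate the preformed hydroxamic acid, because the conventional coupling depends on a nitroimidazolylmethyl hydroxylamine too unstable to rely on. With both Boc groups present, reaction at oxygen should predominate.

The precursor will receive carbonyldiimidazole (1.5 equivalents, dry THF, one hour) and then hydroxylamine hydrochloride (2 equivalents, 18 hours). The alcohol will be converted separately to its chloride and contained as a potent alkylator. After 20 minutes with sodium hydride in dry DMF at −5 °C, the isolated hydroxamic acid will react with that chloride for 18 hours, warming to ambient temperature. Batches will remain small and unheated to limit runaway risk.

We anticipate 70–85% for alkylation, but precedent is narrow, so a pilot will use 1.0–1.1 equivalents each of base and chloride. Both will be lowered if LC-MS shows +278 Da beside the intended +139 Da. Trifluoroacetic acid and triisopropylsilane in dichloromethane, followed by reversed-phase HPLC, should deliver 0.2–0.3 mmol.

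Acceptance requires an oxygen-bound methylene by carbon NMR and no ferric chloride color, since mass cannot assign the isomer. Parent drug must be undetectable by HPLC, because it would understate hypoxia selectivity.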